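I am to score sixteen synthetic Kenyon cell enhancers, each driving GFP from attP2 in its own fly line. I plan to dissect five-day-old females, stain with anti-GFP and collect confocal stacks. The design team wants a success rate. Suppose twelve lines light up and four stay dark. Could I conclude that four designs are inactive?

Position effects are the usual worry, but all sixteen share a landing site. What bothers me more is that my only way of seeing the cells is the signal I am testing. Whenever a readout needs its source to be present, a missing source looks just like a quiet one. A dark line might have lost its Kenyon cells or changed their identity, and the bright lines can't speak for it. I could overcount failed designs and overlook a harmful phenotype.

Before calling any line inactive, I need an independent marker in that line. I'll co-stain about ten age-matched brains with mouse anti-Dachshund and rabbit anti-GFP, beside a positive line, and image the Kenyon cell clusters through their full depth. Normal Dachshund without GFP supports no detectable activity at five days. If both are missing there, while other neurons still show Dachshund, I'll report the line as inconclusive. Unresolved lines stay in the denominator, so the rate would be twelve of sixteen.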